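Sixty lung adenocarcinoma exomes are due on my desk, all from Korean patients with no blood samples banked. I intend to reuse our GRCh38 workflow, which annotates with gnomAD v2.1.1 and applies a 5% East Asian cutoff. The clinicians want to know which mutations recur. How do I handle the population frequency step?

The annotation needs changing first. On GRCh38, that older resource can miss very common alleles, so I could hand the clinicians polymorphisms as recurrent mutations. I'll normalize the calls and use v4.0 or later, with missing frequencies kept separate from zero. Unlisted does not mean rare.

A variant gets filtered if it exceeds 5% in the matching ancestry in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or KOVA 2. Filtering will only add a tag, and hotspots such as EGFR L858R are protected. Some extra removals may be artifacts, and this default isn't proven more accurate overall, so I'll inspect their quality flags and their support in genomes.

After that, I'll look up frequent survivors, recheck candidates in KRGDB at 5%, and compare them with unrelated normals processed the same way. If more than half the carriers fall at 40–60% allele fraction, I'll label the variant possibly germline, which is as far as I can go without matched normals. The clinicians will get the revised list with the tagged removals attached.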